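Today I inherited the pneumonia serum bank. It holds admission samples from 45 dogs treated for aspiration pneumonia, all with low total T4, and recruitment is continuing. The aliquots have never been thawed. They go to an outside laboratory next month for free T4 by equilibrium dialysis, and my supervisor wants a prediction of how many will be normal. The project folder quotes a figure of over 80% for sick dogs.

Who went into that 80%? It includes dogs with normal total T4, which nearly always have normal free T4. My freezer holds none of those, so the figure flatters our prospects by an unknown amount.

For now I'll predict about two-fifths to nearly all, roughly 18 to 44 dogs if all are euthyroid. The evidence is slim and inconsistent between laboratories, with no established explanation, so I must find out what applies here.

Tomorrow I'll request the laboratory's results for similarly ill euthyroid dogs with low total T4, along with its kit and reference interval. If it can only supply overall fractions with low free T4 (f) and low total T4 (t), I'll use 1 − f/t, assuming high results are rare and low free T4 is confined to dogs with low total T4. Measurement conditions could shift the count substantially, so I'll pilot spare aliquots there and allow each only one thaw.

I also need recovery samples, taken two to four weeks after discharge, because two low admission values cannot establish hypothyroidism. My final proportion will count each confirmed euthyroid dog once, with an exact binomial interval.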